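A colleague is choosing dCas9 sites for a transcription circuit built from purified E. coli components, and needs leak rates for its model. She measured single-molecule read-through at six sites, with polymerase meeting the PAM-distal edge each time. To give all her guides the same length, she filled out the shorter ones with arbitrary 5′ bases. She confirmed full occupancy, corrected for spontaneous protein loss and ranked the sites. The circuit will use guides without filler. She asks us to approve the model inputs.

These inputs are not ready, because the filler probably makes some sites look leakier than they will be in the circuit. From this side, polymerase closes the DNA bubble and strips the guide off from its 5′ end. Loose bases there weaken the block, probably by giving separation a head start. Her occupancy check shows that dCas9 bound, but says nothing about resistance to eviction. Her loss correction cannot remove a real effect on collisions either.

She should remake the filled guides exactly as the circuit will use them and run both versions side by side, with chase time and GreB fixed. Spontaneous dCas9 loss needs measuring for each version. No standard discount can replace this, since evidence on tails is thin and the dependence on length is unknown. Resolving 40% from 60% takes about 100 collisions per guide, spread over several chambers.

She can then rerank the sites and update the model. If the best still leaks too much, she should try a five-to-seven-nucleotide inverted repeat that pairs with the displaced DNA strand, alongside plain and unpaired-tail controls.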